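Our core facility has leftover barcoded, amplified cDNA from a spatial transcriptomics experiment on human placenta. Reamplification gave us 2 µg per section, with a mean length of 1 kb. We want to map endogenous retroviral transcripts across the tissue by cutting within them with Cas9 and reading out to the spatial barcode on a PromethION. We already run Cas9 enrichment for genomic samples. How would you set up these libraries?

Block the cDNA's existing 3′ ends before any other treatment. For each section, combine 2 µg of cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Hold at 37 °C for two hours, stop at 75 °C for 20 minutes, and purify on beads.

Your genomic workflow removes only 5′ phosphates. The remaining 3′ hydroxyls can be dA-tailed and probably ligate to the adapter's phosphorylated strand, leaving the motor-bearing strand unjoined. Such adapters survive cleanup, even with Short Fragment Buffer, and can tie up more than half the available pores. The added ddG has no 3′ hydroxyl, which closes this route.

Picomoles of ends are approximately 3 × micrograms ÷ mean kilobases. You have 6 pmol, against 0.2 pmol for the same mass of 30 kb DNA. Neither spatial barcodes nor a larger flow cell changes that ligation chemistry.

Continue with the purified material as follows.

1. Apply heat-labile phosphatase for 30 minutes at 37 °C, followed by five minutes at 80 °C.
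2. Cleave with 10 pmol of Cas9-guide complex for 15 minutes at 37 °C.
3. Add thermolabile protease for 10 minutes at 56 °C, then inactivate for 15 minutes at 70 °C, adapting these conditions to your enzyme. Otherwise, bound Cas9 favors reads from the PAM side, which may lead away from your barcode.
4. Add dA tails, ligate adapters, and finish with 0.4× beads and Short Fragment Buffer.

Pilot one section, since support comes only from abundant human repeats on R9.4.1 pores. Newer chemistries are untested, and rare targets may yield much less. During the first half hour, lingering adapter points to incomplete blocking, while empty pores point to scarce adapted target. Afterward, verify that reads leave each cut site in both directions.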